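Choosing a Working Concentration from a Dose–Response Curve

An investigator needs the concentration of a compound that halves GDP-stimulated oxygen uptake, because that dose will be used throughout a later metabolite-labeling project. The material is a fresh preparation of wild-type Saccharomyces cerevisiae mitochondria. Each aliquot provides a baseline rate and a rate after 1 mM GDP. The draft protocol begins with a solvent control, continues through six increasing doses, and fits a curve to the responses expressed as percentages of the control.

Every point on this curve depends on the control, and the session's earliest trace is unsuitable for that role. GDP stimulates respiration through ADP made by nucleoside diphosphate kinase. The rate can rise by about 130% in the first aliquot but by only about 25% in subsequent ones, where the response stays for hours. Under the draft protocol, even an ineffective dose would appear to inhibit by about 80%, and the labeling project could proceed with a concentration that does nothing. Counterbalancing cannot distribute an event that happens once per preparation.

Build the curve as follows.

1. Assay with 10 mM phosphate, 2 mM magnesium, 2 mM ATP and 5 mM succinate, adding ATP ahead of succinate for a stable baseline. Omit phosphorylation inhibitors.
2. Record an untreated GDP response, designated in advance for separate reporting and excluded from the fit. Log all start times relative to isolation.
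3. Begin solvent controls 15–30 minutes later. Define the response as R = rate after GDP − baseline rate, and continue until two successive values agree within the assay's repeatability.
4. Intersperse doses and solvent controls in balanced order. Set replication from the scatter of the settled controls, since R is only around 50 nmol O/min/mg.
5. Close the series with a solvent control to verify that R has held.
6. Fit 100 × R(dose) / mean R(settled controls) against log concentration, and read off the dose giving 50%. Repeat with independent preparations.

If the modest response raises doubts, follow GDP with 1 mM ADP and expect roughly double the baseline rate. Reserve oligomycin or carboxyatractyloside, which should eliminate the stimulation, for the very end to avoid carryover.

The fitted dose describes the plateau. A curve for the large initial response requires a new preparation for each measurement, at a matched time after isolation. Evidence for the drop is limited to one laboratory, one strain and 1 mM GDP, and its cause is untested, so a waiting period cannot replace step 3.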